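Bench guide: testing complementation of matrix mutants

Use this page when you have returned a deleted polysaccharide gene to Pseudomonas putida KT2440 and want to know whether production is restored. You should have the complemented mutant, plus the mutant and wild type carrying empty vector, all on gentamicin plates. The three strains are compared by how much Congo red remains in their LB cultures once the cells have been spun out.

1. Keep gentamicin in the overnights, so that cells begin with their plasmids.
2. Pellet the cells and resuspend them in plain LB, so that little antibiotic carries over.
3. Omit gentamicin from every dye-containing culture and control. It can precipitate Congo red, making even the mutant seem to bind dye. An antibiotic-matched blank is unreliable because cells may change the precipitation.
4. Incubate and spin sterile dye medium with and without gentamicin, because the evidence is only qualitative. The medium you use should leave no red pellet and keep its absorbance.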